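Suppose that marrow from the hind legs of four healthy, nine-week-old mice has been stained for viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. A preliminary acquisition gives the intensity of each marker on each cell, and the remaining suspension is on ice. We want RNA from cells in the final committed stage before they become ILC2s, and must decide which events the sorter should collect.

A marrow sample catches cells at different points in development, and each cell displays the proteins of its current stage. The gates therefore follow from the order in which those proteins change.

An uncommitted ILC progenitor carries PD-1, IL18Rα and abundant α4β7. At early commitment, it gains IL17RB while α4β7 declines. It next loses PD-1, becoming a late precursor with little α4β7. Finally it acquires ST2, and only afterwards does IL18Rα fade.

A sorted cell must pass every gate. Demanding α4β7 thus favours stages before our target, while demanding the absence of IL18Rα favours stages after it. No later gate can recover the cells lost. This leads to five steps.

1. Other lineages are irrelevant, so retain live singlets lacking CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. The stages of interest share a CD127⁺ CD135⁻ phenotype, so select it.
3. Because α4β7 has already declined, leave it ungated. Leave CD25 ungated too, since about 5% of ILC2s lack it and would pass as precursors.
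4. The target has neither gained ST2 nor lost IL18Rα, so select ST2⁻ IL18Rα⁺ cells.
5. Three stages remain. Progenitors express PD-1 alone, early precursors express both PD-1 and IL17RB, and late precursors are PD-1⁻ IL17RB⁺. Collect the last group.

Fluorescence-minus-one controls locate the boundaries. Progenitors provide positive references for PD-1 and IL18Rα, while ILC2s provide them for ST2 and IL17RB.

The reasoning also makes testable predictions. The collected fraction should be dimmer for α4β7 than progenitors, and a separate aliquot should lack T-bet and RORγt. Five days on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml should yield mainly CD25⁺ ICOS-high ILC2s. Check these predictions, because the assumed order has a narrow evidence base, and only clonal assays can establish commitment cell by cell.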